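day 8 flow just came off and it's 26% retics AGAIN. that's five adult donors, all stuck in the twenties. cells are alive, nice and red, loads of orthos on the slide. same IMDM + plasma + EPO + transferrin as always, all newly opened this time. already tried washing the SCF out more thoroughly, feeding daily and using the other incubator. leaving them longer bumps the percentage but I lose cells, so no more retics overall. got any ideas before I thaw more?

Hold off thawing. Five donors with healthy orthos points to the recipe's ceiling, and fresh bottles wouldn't change that. My first suspect is the IMDM. Its nutrients and salts differ from blood's, and adding plasma doesn't compensate. Human plasma-like medium (HPLM) can roughly double day 8 enucleation and give more cells, though that needs confirming in your hands.

Split erythroblasts at the start of differentiation between IMDM and HPLM in small wells, ideally from three donors, thawing only if none remain. Give both 2% AB serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, and feed on days 3 and 6. Skip insulin, and add heparin (4 U/mL) only if using plasma. Run your usual mix alongside. If you expand in dexamethasone, add a well with 1 µM mifepristone.

Count absolute retics daily. Rising free nuclei with flat retic numbers means they're enucleating and then lysing, so try a cholesterol-rich lipid supplement.

If nothing wins, try MS-5 coculture, or scale up and collect day 8 retics through a leukocyte filter.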